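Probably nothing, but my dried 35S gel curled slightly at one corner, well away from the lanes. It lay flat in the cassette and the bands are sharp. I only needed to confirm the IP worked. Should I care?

No, that's fine. Curling matters only if it lifts the lanes away from the film or screen, and your sharp bands show that contact was good. If the band you expected is there, the IP worked and you can move on.

A curled corner usually comes from slightly uneven drying. If you're keeping the gel, store it flat in a sleeve under a light weight.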